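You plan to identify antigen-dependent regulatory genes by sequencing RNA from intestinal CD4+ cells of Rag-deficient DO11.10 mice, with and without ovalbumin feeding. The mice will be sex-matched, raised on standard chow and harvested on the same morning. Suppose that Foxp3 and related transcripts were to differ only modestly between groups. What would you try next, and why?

Model answer: The comparison requires an unstimulated reference, yet both groups are continuously exposed to a complex mixture. Any equivalent stimulus within it compresses fold changes. In legumes, a little nitrate in the growth solution can already repress nodule genes, masking part of the response to more.

Here, dietary or microbial antigens probably engage the receptor, so truly antigen-dependent genes could be scored as unresponsive.

Ovalbumin-naive mice of this strain can have proportionally more intestinal Tregs than wild type, with none in thymus and few in spleen. Because reports conflict, I would first stain all three tissues in untreated animals. I would compare chow with purified casein diet introduced before weaning, recording counts and percentages. If the background fell, I would repeat the sequencing on that diet, with and without ovalbumin, still measuring the residual Tregs.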